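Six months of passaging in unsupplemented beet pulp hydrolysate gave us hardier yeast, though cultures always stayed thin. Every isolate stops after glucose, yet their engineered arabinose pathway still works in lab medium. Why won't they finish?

Most likely the hydrolysate runs out of usable nitrogen or phosphate. That would explain the thin cultures, and if growth ended before arabinose was needed, passaging rewarded only tolerance and fast glucose use.

Take glucose-depleted culture, filter it, and reinoculate aliquots with washed, arabinose-grown cells. Compare these treatments against an untreated control, measuring arabinose over 72 hours:

1. For nutrient limitation, add 2 g/L ammonium sulfate, 1 g/L potassium phosphate, and vitamins with trace metals, separately and together. Whatever restores consumption becomes your routine supplement.
2. For acid inhibition, buffer to pH 5.5 to 6, with and without nutrients. Beet pulp releases acetic and galacturonic acids, which hinder pentose fermentation at low pH. If this works, run at the higher pH.
3. For other inhibitors, dilute twofold, restoring arabinose and adding nutrients. If only this works, try charcoal treatment or milder hydrolysis.

If even the untreated control consumes arabinose, the problem is switching the pathway on after glucose, so grow your inoculum on arabinose and feed nitrogen before glucose runs out.

Nutrients alone may not rescue cells never selected to use arabinose in hydrolysate. Should conversion remain slow, evolve your best isolates for another 50 to 100 generations in supplemented, glucose-depleted hydrolysate, alternating with whole hydrolysate. Try 10 g/L yeast extract in most lines to help them reach the arabinose phase. Transfer only once most of the arabinose is gone, restarting at OD600 0.1 or less, as dense inocula withstand inhibitors without adapting. Freeze the current populations first, since their tolerance is worth keeping. Gains may not hold without yeast extract, so rank the new isolates by residual arabinose in your production medium.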